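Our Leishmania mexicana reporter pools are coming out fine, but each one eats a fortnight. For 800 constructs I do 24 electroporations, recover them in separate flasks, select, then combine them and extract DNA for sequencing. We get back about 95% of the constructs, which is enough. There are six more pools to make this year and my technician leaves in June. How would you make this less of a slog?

Try replacing the 24 electroporations with one or two dense cuvettes. If you use homemade Tb-BSF, Lonza's Basic Parasite Nucleofector kit can give roughly 20 times more transfectants per cell. Resuspend 10⁸ washed cells in 100 µl of kit reagent, add 10 µg of linearized donor in 20 µl, and pulse once in the kit's cuvette with X-001 on a Nucleofector 2b. Recover in 20 to 50 ml and add drug after six hours. If your line expresses Cas12a and T7 polymerase, include 10 µg of crRNA template in that 20 µl to cut the integration site, which can give a million transfectants. Without cutting, expect perhaps tens of thousands, but I wouldn't build a new strain for only six pools.

Yields may differ in your hands, so pilot one cuvette and plate dilutions of a little recovered culture under selection to count independent transfectants. Around 20 to 30 per construct, or roughly 20,000 in total, is usually ample for recovering a reasonably even library, though quantitative comparisons need more. If you still get about 95% of constructs with a similar spread of counts, adopt it.

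If you keep your current method, combine the cells straight after electroporation and select in two or three large, shallow flasks, keeping the same total volume, cell density and drug concentration. Contamination then takes out more of the pool, which is why I wouldn't go down to one flask. If fast growers skew it, harvest earlier or fall back to six flasks of four electroporations each. If every cuvette gets the same mix and you still have separate samples from an earlier run, sequence combinations of 8, 12 and 24 to see where recovery levels off.

Either way, make the remaining pools in two or three batches. Most of the fortnight is waiting for selection, which you can't shorten much, but several pools can wait together. Prepare all the DNA first, expand one large log-phase culture, and electroporate different pools on consecutive days to limit mix-ups. Freeze pellets as they come ready, and do the extractions and indexed sequencing together.

Schedule the batches before June, and have whoever takes over run one alongside your technician. Freeze several vials of each pool as soon as selection finishes, so that any repeat needs only a thaw.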